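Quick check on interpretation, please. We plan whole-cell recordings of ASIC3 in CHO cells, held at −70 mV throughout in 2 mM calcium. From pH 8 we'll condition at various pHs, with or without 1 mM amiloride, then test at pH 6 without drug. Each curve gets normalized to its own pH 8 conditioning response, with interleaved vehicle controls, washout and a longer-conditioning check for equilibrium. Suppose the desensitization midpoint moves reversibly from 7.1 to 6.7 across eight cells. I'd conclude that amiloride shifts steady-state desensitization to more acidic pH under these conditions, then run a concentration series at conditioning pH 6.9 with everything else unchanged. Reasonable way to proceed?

A move from 7.1 to 6.7 would mean that conditioning near pH 6.9 leaves a small test response in vehicle and a large one after amiloride. Could anything other than reduced desensitization give you that?

Amiloride blocks the pore, and some may linger into the test pulse. But a constant fractional block divides out when each curve is normalized to its own pH 8 response. Extra block after acidic conditioning, where channels open and slightly more drug is charged, would shrink those responses and push the midpoint the other way. Any acidification from adding amiloride hydrochloride would also work against your result. Voltage and calcium are fixed, drift would show in the interleaved vehicles and fail to reverse on washout, and a drug that merely slowed desensitization would be exposed by longer conditioning.

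Amiloride can also promote ASIC3 opening near neutral pH, and it might hold channels in an open, blocked state that conducts once the drug leaves. Those channels would still have been kept out of the desensitized state, so this is a possible mechanism for your shift. It would matter if you were claiming a particular binding site or a direct change in proton affinity, but your wording claims neither.

Had you seen no shift, I would wonder whether residual block had hidden some protection. Rapid loss of the drug would be less worrying, because available channels open quickly at pH 6. Neither possibility undermines a reversible shift of 0.4 units across eight cells.

For the concentration series, pH 6.9 lies between the two midpoints, so availability should rise from low to high with plenty of room to see intermediate effects. The curve is steep there, making it sensitive to small pH errors, but your vehicle controls carry over and will track the baseline. The half-maximal concentration will describe protection at that pH, calcium level and voltage, which matches the scope of your conclusion.

Your interpretation would be justified, and I would go on to the concentration series as planned.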